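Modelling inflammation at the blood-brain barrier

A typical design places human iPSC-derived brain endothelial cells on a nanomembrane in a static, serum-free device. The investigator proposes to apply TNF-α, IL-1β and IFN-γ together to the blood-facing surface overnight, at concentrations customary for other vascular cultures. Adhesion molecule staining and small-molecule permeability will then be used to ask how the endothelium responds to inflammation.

Customary concentrations often run to nanograms per millilitre, yet tens of picograms injure these cells. With 10 pg/ml of each cytokine, ICAM-1 climbs modestly and some layers leak. With 25, ICAM-1 about doubles and most barriers give way. With 50 to 100, cells visibly disappear. An experiment meant to describe activation can thus end up describing cell loss.

The sensitivity is unexplained, and it has not been established beyond one line, or with serum or flow. Each laboratory should therefore try 0, 1, 10, 25, 50 and 100 pg/ml, together with its proposed dose, under its own conditions.

The order of assessment matters. First examine live coverage by phase contrast, reporting any devices too damaged to continue. Then measure lucifer yellow permeability, subtracting the resistance of a coated blank (1/Pm) from that of the system (1/Ps) to obtain that of the endothelium (1/Pe). Interpret ICAM-1 last, comparing both measurements with concurrent unstimulated controls.

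Begin at 10 pg/ml each for activation or 25 for barrier breakdown, and step down if cell loss or unintended leak appears.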